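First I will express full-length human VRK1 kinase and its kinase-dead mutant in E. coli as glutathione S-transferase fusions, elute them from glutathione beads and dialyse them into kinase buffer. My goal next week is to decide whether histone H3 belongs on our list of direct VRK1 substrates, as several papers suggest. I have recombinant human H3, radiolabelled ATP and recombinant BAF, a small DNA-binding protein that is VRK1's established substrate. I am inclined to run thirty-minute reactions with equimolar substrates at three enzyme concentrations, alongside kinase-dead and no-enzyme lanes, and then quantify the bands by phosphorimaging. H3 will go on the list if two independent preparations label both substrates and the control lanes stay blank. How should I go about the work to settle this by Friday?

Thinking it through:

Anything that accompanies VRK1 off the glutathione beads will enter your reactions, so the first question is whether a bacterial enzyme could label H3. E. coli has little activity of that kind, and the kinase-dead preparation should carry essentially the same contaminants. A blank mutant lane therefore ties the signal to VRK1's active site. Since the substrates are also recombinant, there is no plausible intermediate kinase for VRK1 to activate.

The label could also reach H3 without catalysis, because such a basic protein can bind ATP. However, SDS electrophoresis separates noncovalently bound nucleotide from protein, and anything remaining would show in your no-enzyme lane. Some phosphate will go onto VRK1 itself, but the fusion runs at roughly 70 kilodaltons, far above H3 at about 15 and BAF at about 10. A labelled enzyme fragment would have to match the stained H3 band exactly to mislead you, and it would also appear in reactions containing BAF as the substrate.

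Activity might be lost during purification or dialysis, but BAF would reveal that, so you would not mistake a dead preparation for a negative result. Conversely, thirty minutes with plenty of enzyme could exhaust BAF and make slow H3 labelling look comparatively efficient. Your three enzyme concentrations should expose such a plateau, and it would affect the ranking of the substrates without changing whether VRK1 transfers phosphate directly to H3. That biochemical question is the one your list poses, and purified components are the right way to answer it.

Yet your purified component is GST-VRK1, whereas the name on your list is VRK1. Would any lane distinguish them? If this large, dimerizing tag helped H3 reach the active site, labelling would still require a live kinase, would repeat between preparations and could leave BAF unaffected. Your whole acceptance rule would be met.

Nothing in the design says whether that happens. It took experimental work on such fusions to show that they sometimes label an extra substrate and lose that activity alone once GST is removed. How often is poorly established, so here it remains a suspicion.

Purify by Tuesday, then cleave half of each preparation overnight and mock-treat the rest. Remove the free GST and protease, checking cleavage on a gel. Run equal molar amounts of both forms against H3 and BAF on Wednesday, with your planned titration and controls, and quantify on Thursday. List H3 only if the cleaved enzyme retains its activity relative to BAF. That would be strong evidence in vitro, whereas losing both signals would suggest damaged enzyme.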